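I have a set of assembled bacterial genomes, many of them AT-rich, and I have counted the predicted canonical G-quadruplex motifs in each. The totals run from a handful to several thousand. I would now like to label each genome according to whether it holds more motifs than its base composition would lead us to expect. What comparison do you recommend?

Compare each genome with copies randomized locally. Shuffle within non-overlapping 1-kb windows, preserving dinucleotides, rejoin the windows in order, and count motifs identically on both strands. With 1,000 copies, p = (1 + copies reaching the observed count)/1,001. Assign your labels from this test.

The scale matters because motifs in AT-rich genomes often occupy G-rich patches spanning a kilobase or more, where they arise readily by chance. A genome-wide shuffle flattens those patches and expects too few motifs. Most of the genomes it calls enriched may fail the local test.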